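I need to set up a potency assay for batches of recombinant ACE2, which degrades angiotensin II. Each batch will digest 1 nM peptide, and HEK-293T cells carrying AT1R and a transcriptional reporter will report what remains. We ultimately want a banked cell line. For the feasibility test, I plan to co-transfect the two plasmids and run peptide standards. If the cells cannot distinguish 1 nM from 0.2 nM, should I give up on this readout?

The telling detail is that every digest will contain a nanomolar of peptide or less, while my feasibility cells would have a transient receptor. Co-transfected HEK-293T cells miss that subnanomolar range. Their angiotensin II EC50 exceeds that of a selected AT1R-integrated pool by a factor of more than a hundred. Good and poor enzyme batches could both read near baseline, and I would wrongly blame the readout.

I can't bank on a different plasmid ratio to fix that, since better fold induction needn't mean better sensitivity. Instead I'll integrate AT1R by Sleeping Beauty transposition and give the cells about ten days in antibiotic. I can use the resulting pool without cloning and still add the reporter transiently.

Next I'll run a full standard curve, fit its EC50, and check how well the cells separate the concentrations expected after digestion. That curve is what will turn reporter signal into remaining peptide, and hence into batch potency. I'm scheduling the feasibility test for after selection, and I'll judge the readout then.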